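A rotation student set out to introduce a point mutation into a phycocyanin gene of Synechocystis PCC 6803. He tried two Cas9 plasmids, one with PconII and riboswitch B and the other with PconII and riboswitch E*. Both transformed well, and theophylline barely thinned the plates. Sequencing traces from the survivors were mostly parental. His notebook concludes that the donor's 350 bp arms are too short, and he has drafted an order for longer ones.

Arms of that length are normally adequate, and the plates point to a different problem. Effective cutting should kill most cells, so near-normal growth on inducer suggests weak cutting or escape mutations. Both plasmids share PconII, which tends to give too little induced Cas9 for a cell with around twenty chromosomes. Exchanging switches behind that promoter is unlikely to rescue editing.

He should keep the donor and rebuild the cassette as Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9. The strong promoter provides enough nuclease, while the tight switch protects transformants. Adding PnrsB with LVA-tagged MazF provides for curing on nickel.

He should select without inducer, then plate dilutions with and without 0.25 mM theophylline beside a no-Cas9 control. After 10–14 days, he should sequence green survivors and restreak mixed ones on inducer. This check matters because the design has been tried at few loci. If killing remains weak and the mutation fixes the guide's position, he can try E* behind Ptrc weakened with the BBa_J23104 −10 box.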